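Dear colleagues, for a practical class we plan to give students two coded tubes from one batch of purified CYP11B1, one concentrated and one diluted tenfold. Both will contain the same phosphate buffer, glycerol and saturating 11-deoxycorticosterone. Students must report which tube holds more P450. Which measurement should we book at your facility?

The usual CO difference spectrum sees only molecules that complete a preliminary reaction, so any that don't are overlooked. Vaccine titres likewise read low when infected cells fail to show damage. With CYP11B1, dithionite leaves some enzyme unreduced despite saturating substrate, and a true concentration calls for 5 mM Cymal-5 instead, or a ferric reading at 393 nm.

To mislead your students, though, that shortfall would have to reverse the order of the tubes. One batch in one buffer will lose a similar fraction in each, leaving a tenfold gap obvious. Book the standard assay. Treat both tubes alike with fresh dithionite, record baselines, have us bubble the CO, and choose the larger ΔA450 − ΔA490.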